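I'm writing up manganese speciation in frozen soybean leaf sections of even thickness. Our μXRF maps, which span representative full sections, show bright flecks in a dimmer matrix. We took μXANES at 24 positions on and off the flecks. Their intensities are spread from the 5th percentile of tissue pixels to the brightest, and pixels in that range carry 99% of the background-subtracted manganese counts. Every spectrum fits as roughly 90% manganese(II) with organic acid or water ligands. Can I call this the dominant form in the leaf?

Point spectra come from parking a small beam on chosen pixels, and their quality depends on how much metal is there. People therefore tend to pick fairly bright places even for their matrix points. When that leaves a large dilute pool unmeasured, agreement between flecks and matrix can hide a different dominant ligand.

Your positions run down to the 5th percentile and span intensities carrying 99% of the manganese. You have measured the dilute tissue, so go ahead with your reading.

Average the fits, weighting each intensity range by its share of the manganese counts. Since they all agree, the answer will stay near 90%, and the unsampled metal could move it by only about one percentage point. You need no further measurement for this claim.

In the paper, show a map with the positions marked, overlay fleck and matrix spectra, and give the intensity coverage and fitting uncertainty. State that manganese(II) with organic acid or water ligands dominates throughout the leaf, keeping those ligands grouped because XANES separates them poorly.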